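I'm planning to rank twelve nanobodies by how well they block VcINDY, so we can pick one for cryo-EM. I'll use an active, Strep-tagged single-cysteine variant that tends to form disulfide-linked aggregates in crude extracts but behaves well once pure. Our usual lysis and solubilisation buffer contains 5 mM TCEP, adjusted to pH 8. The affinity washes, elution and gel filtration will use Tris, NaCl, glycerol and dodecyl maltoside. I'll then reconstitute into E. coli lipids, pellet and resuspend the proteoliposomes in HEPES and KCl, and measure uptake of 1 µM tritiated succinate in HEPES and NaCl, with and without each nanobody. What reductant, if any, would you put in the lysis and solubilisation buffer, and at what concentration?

The TCEP has a clear job at the start. Breaking the cells exposes your single cysteine to oxygen and a crowd of other protein thiols, and you already know that it forms aggregates there. Because you adjust the buffer to pH 8, the acidity of TCEP is no concern, and a lone cysteine leaves no internal disulfide for it to damage.

Next the extract meets the affinity resin. Strep-Tactin doesn't depend on disulfides or metal ions, so capture should be unaffected. The transporter stays behind while most of the TCEP leaves in the flow-through and washes.

What remains would matter if it reached the nanobodies. Reducing their disulfides could weaken some more than others, especially any with an exposed extra bond, and scramble your ranking. But TCEP is small and charged, with little reason to travel in dodecyl maltoside micelles, so gel filtration should separate it well from the protein. Reconstitution dilutes any remainder, and pelleting discards most of what lies outside the vesicles. Even a hundredfold clearance on each column would leave only half a micromolar before those last steps. Anything trapped inside is also separated from nanobodies added outside.

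That leaves the transporter unprotected from the washes onward. Its cysteine could oxidise, but the crude extract's reaction partners are being washed away at the same time, and you say it behaves well once pure. Crowding in liposomes might encourage some crosslinking, though at ordinary protein loading I would expect little, and a shared batch would present the same target to all twelve nanobodies.

I would keep your 5 mM TCEP at pH 8 for lysis and solubilisation, and leave the later buffers free of reductant as planned. I'm confident in that choice. The carryover is estimated rather than measured, but the margin is wide, and lowering the concentration would risk a known aggregation problem to avoid a very unlikely assay problem.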